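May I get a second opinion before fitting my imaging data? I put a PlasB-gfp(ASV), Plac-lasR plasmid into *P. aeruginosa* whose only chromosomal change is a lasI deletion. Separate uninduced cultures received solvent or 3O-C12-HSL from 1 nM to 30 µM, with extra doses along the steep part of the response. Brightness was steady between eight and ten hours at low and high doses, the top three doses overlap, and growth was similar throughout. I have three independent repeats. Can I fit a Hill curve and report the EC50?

Yes, go ahead. This plasmid can cause trouble when the host lacks lasR, because the Plac-lasR cassette then has to provide all the receptor and sometimes provides no detectable activity. Your strain lacks only lasI, so it has its native receptor and needs no complementation test.

Your readings also cover the hours that slowly degraded GFP(ASV) can need to settle, and the overlapping top doses establish saturation directly.

Take the mean cell intensity at ten hours and fit F(c) = F0 + (Fmax − F0)·c^n/(EC50^n + c^n), where c is signal concentration, F0 is the baseline, Fmax is the plateau and n is the Hill coefficient. Fit each repeat separately and inspect the residuals. Report the geometric mean of the three EC50 values with their spread, and show fraction ON and growth alongside the intensities.

State the host, medium, temperature and endpoint. Results with these reporters differ among labs, so check the curve again if those conditions change. For the present question, the data you have are sufficient.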